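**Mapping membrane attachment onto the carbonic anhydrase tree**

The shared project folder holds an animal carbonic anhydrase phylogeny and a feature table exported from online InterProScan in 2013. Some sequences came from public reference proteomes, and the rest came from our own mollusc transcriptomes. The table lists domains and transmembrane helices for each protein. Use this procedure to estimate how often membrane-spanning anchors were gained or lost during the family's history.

A reconstruction made straight from this table could show anchor losses in reference species, or gains in molluscs, that never happened. Around 2013, the web service could silently drop transmembrane predictions for exact UniProt matches, reportedly because of a licence restriction. Novel sequences escaped, so database membership can masquerade as evolution.

1. **Recode negatives as "undetermined" wherever a UniProt match is possible.** Include sequences from other databases, because identity of the residues is what matters.
2. **Run TMHMM and SignalP directly on every original sequence.** This is the decisive step, since it gives all tips the same test. Keep the existing domain calls, which are not implicated.
3. **Force recalculation if InterProScan is your only option.** Turn off precalculated lookup, and check that a local installation includes both predictors. Otherwise, substitute one residue conservatively in a working copy, avoiding termini, hydrophobic segments and catalytic motifs. This breaks the exact match without shifting coordinates, whereas editing the header does nothing. Log the change and keep the originals for alignments and trees.
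4. **Run a paired control.** Submit a known UniProt membrane protein unchanged and altered. Helices found only after alteration confirm the omission. The fault rests on limited practical observation, with no known failure rate, so let this control decide whether your version needs the workaround.
5. **Verify both termini against homologs and transcripts.** A truncated gene model can retain the whole catalytic domain and still lack its anchor, creating another false loss.
6. **Judge each helix by position.** One at the N-terminus may be a signal peptide, while one at the C-terminus beyond the catalytic domain supports anchoring.
7. **Score the tips and reconstruct the states.** Score the anchor as absent only when the predictor demonstrably ran on a complete sequence and found none. Enter unresolved proteins as missing data so that they cannot count as losses.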